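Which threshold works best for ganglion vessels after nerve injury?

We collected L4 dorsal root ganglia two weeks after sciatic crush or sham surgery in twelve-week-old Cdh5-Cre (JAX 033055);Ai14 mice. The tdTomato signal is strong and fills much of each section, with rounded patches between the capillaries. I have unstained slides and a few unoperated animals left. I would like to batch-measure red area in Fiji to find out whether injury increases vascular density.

Best answer: The usual first move is an Otsu threshold on the red channel, but no threshold will make that channel vascular. Your rounded patches are probably sensory neurons. This strain recombines in nearly all lumbar dorsal root and nodose ganglion neurons, most likely because Cdh5 switches on briefly in the embryo. The reporter then stays on for life, and red axons may pass for capillaries.

Section ganglia from several unoperated adults and stain for NeuN and CD31. Calculate the percentage of NeuN-positive cells that are red. Vessels provide an internal positive control, while reporter-negative littermates reveal autofluorescence. Score any sympathetic ganglia separately, since stellate neurons should be dark. This check matters because the evidence comes from few animals and one allele, although Ai14 probably behaves similarly.

Then stain your crush and sham slides, and divide CD31-positive tubular area by ganglion area for each mouse. For a genetic label that spares these lumbar neurons, consider Tie2-Cre (JAX 008863). Keep the vessel stain, because that driver also labels the macrophages that accumulate after injury.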